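In culture, an antibody-fused MHC-I epitope that has a native upstream flank and ends at its own last residue can load surface MHC-I without entering the cell. Such a fusion gives peptide–MHC staining at 4 °C. It also triggers T cell killing when cells lack the antibody's receptor or the carrier cannot escape endosomes. Ending the construct at the epitope seems efficient, but its signal alone then cannot prove cytosolic delivery, even when some delivery is real.

A native C-terminal tail blocks this outside route, so display depends on cytosolic delivery and processing. Whether intact fusion or clipped fragments load from outside is unresolved, but the tail works either way.

To measure delivery with the cytomegalovirus pp65 495–503 epitope, fuse residues 480–516 instead of 480–503. This 13-residue tail removes the background while keeping killing comparable to that with free minimal peptide. Do not add just a few residues: tails shorter than about seven give no display even at 37 °C, while about 13–16 give the strongest killing. Keep the 15 native upstream residues too, although that length is not an established optimum.

For another epitope or carrier, check for outside loading:

1. Incubate HLA-matched cells with 4 µM fusion, carrier alone or minimal peptide at 4 °C for 3 hours. Stain cold for peptide–MHC.
2. If minimal peptide fails, troubleshoot. If fusion staining exceeds carrier staining, add or change the tail.
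3. Otherwise, compare the fusion with an escape-deficient version at 37 °C, using your actual dose and readout.
4. If only the fusion signals, keep it. If both signal, redesign. If neither does, investigate delivery and processing.

The artifact and its fix are established for this HLA-A*02:01 epitope at an IgG heavy chain's C-terminus. The minimal epitope joined directly to the linker avoids the background but gives no display at all. For other epitopes, alleles or carriers, start with a 13-residue native tail. Do not assume they are unaffected, since T cells can detect loading that staining misses.

Ending at the epitope is right for positive-control peptides and for marking cultured cells without claiming delivery or receptor specificity. On an escape-competent antibody, 480–503 is also adequate in mouse xenografts, where outside loading is undetectable and both designs slow tumor growth similarly. When presentation in culture is your evidence of cytosolic delivery, use the tailed construct.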